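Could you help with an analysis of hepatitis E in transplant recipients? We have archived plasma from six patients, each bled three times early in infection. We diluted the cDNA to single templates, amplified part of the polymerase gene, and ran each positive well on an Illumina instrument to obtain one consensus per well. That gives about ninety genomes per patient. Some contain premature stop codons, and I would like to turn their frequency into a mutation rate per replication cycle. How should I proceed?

Your most important decision is what counts as one mutation. Scoring every stop-bearing well assumes that such genomes leave no descendants. They can persist, however, probably because intact genomes in the same cell provide the missing proteins, so one mutation may fill several wells. Although you used Illumina, your depth is ninety genomes per patient, whatever the read count.

1. Begin by looking for host editing, particularly excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If it is present, estimate a separate rate for those targets and merge their repeats only with evidence of shared ancestry. Take the other sites forward.

2. Align each genome to its founder lineage's consensus. List every single-change stop by patient, lineage, bleed, position and substitution.

3. Combine all three bleeds from a patient and count each distinct stop once. Matches in different patients, or clearly different founder lineages, remain separate. Call the total N.

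4. Add up the possible stop-creating substitutions in all scored genomes, including identical ones, to obtain T.

5. Calculate μ = 3N/T per nucleotide per cycle, which assumes equally likely substitutions, and attach an exact Poisson interval.

6. Check the expected number of chance matching pairs per patient, R × n(n−1)/2 × (μ/3)², where n is the genome count and R is the number of stop-creating substitutions per genome. For illustration, n = 90, R = 300 and μ = 0.00003 give about 0.0001, so merging would lose almost nothing. This check does not hold at hotspots.

7. Report the repeats and show the unmerged estimate as a sensitivity analysis. Persistence across bleeds supports inheritance, whereas a stop found in many patients suggests a hotspot or artifact.

Without hotspots, expect your answer to remain somewhat high, since lone stops may be inherited and cDNA synthesis adds errors. Compare it with a model of early diversification if you can.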